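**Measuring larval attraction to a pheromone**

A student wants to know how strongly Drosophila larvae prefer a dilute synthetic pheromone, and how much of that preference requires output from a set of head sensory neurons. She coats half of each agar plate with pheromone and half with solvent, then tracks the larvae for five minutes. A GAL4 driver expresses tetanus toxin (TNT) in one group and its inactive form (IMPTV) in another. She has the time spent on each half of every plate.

These two groups cannot establish normal attraction. Although IMPTV does not cleave synaptobrevin, expressing it can weaken a behavior, leaving larvae partway between normal and silenced. Their score may therefore be an underestimate.

Repeat the assay with a third group that expresses neither protein: larvae carrying UAS-TNT and the driver's empty landing site. Choose the dose from their dose-response curve. Run all groups together in matched backgrounds, adding driver-only larvae to check for GAL4 effects.

Score each plate as (time on pheromone − time on solvent)/total time. Call the non-expressing, IMPTV and TNT means B, I and T. Report B as normal attraction, and calculate Tukey confidence intervals for three differences:

- B − T is the total deficit.
- I − T is the loss attributable to synaptic block, assuming comparable expression.
- B − I is the loss that occurs without cleavage.

If B > I > T, silencing contributes, but some of the deficit may be nonspecific. IMPTV is sometimes harmless and no general correction exists, so measure B − I for each driver, stimulus and dose.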